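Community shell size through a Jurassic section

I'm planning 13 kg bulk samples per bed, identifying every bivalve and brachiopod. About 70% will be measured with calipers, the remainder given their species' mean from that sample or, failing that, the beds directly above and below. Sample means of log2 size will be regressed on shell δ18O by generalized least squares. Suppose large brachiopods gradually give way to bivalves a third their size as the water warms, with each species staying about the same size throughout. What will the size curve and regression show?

The step I'd examine first is filling in 30% of the sizes, since borrowed values could smooth or distort a trend. A species mean from the same sample leaves the sample mean essentially intact, provided you average on the log scale and the unmeasured shells aren't systematically larger or smaller. Borrowing from adjacent beds matters only if species change size between them, and yours don't. Even a 10% error in every filled value would move a sample mean by only about 0.04 log2 units, whereas a threefold size difference is 1.58 units.

Breaking up the rock also does some sorting, because robust brachiopods may survive better than small, thin bivalves. That could shift the apparent proportions, but identifying the unmeasurable shells and assigning them sizes limits the loss. To erase your trend, extraction would have to remove most bivalves in just the beds where they dominate, which is unlikely with consistent processing of similar rock.

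You should see mean log2 size decline gradually, by about 1.58 times the increase in the bivalve fraction. Complete replacement gives the full 1.58 units, while a change from 20% to 80% bivalves gives about 0.95. Because warming lowers δ18O, the regression slope will be positive, with smaller shells at lighter values, although its uncertainty will depend on the autocorrelation between beds. This is a real decrease in community shell size caused by turnover. Plotting the individual species alongside it, using measured shells only, will show that none of them shrank.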